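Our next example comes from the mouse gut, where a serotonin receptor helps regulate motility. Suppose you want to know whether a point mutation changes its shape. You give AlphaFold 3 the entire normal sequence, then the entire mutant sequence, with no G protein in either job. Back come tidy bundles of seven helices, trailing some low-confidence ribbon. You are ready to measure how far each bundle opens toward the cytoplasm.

Before you measure, follow that ribbon. The predictor can push the C-terminal tail into the very cavity a G protein would occupy. Think of plaster setting around a finger. Pull the finger out, and the hole remains. Likewise, deleting an uncertain tail from a finished model leaves the helices shaped around it.

So cast it again. Stop both sequences right after helix 8, generate fresh ensembles, and compare their openings. Any shift in the mutant now suggests an experiment, although the fraction of open models is no equilibrium population.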